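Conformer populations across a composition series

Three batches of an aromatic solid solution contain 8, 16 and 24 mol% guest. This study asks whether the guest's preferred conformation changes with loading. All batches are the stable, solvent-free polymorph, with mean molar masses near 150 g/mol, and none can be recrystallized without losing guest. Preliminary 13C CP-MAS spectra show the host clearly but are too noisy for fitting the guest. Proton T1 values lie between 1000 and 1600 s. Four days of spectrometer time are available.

Rationale. Untreated batches would yield only about 40 to 70 scans a day, whereas the fits may need tens of thousands. The decisive step will be vigorous dry milling with paramagnetic CuCl2. Although never crystallized into the sample, the salt can reduce bulk proton T1 to about a second, probably through spin diffusion. Since sensitivity at fixed time follows 1/√T1, a gain of around thirtyfold is possible.

Baseline. Each batch will have its powder diffractogram recorded, and a portion will be kept untreated.

Preparation. Anhydrous CuCl2 will be weighed according to

CuCl2 mass = sample mass × (134.45/M) × x/(1 − x),

where M is the mean molar mass and x is 0.016. A 250 mg portion requires about 3.6 mg. Each mixture will be ball-milled dry at 30 Hz for 30 minutes.

Structural acceptance. A second diffractogram will be examined for additional phases and amorphous scattering. Reflection positions will also be compared, since they track guest content. Any altered sample will be replaced by a fresh portion milled less vigorously.

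Relaxation. T1 will be measured directly, because spin-diffusion estimates depend on the square of a guessed domain radius. Saturation-recovery delays will be spaced logarithmically around 1 s, from 0.01 to 30 s, with several much longer delays to detect poorly doped powder. If recovery is still slow, we will increase milling time or copper and reassess structure and linewidths.

Acquisition. The recycle delay will be 1.3 times each measured T1. At a T1 of 1 s, 40,000 scans require about 15 hours per batch.

Interpretation. Conformer fractions will come from deconvoluted areas and be checked against low-temperature refinement of undoped crystals. Milling might change populations without affecting the diffractogram, so an unconfirmed trend will be reported as provisional.

Limitations. The settings are unoptimized and have little supporting evidence. One batch will pass every check before the others are treated.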